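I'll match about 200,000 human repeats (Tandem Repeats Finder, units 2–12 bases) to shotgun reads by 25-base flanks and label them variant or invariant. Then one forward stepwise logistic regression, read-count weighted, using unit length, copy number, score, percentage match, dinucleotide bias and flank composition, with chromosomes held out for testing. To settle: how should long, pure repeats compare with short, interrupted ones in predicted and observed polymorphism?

The underlying mechanism gives you a strong expectation. More identical copies offer more opportunities for slipped strands to realign out of register, while interruptions break up those alignments and stabilise the tract. What matters is whether any processing step could obscure that contrast.

Flank matching also selects for length, because a read must span the repeat plus 50 bases. With Sanger shotgun reads of roughly 500–800 bases, most repeats with these unit sizes fit comfortably. The longest arrays will have fewer informative reads and more missed variants, which read-count weighting downweights without fully correcting. That should soften the top of the trend, but would only dominate if tracts approached the usable read length, as they could with 100-base reads. Loci without spanning reads should remain unlabelled.

Cloning, amplification and sequencing can themselves alter apparent length, especially in long, pure tracts. To create the whole contrast, however, these errors would have to rival real allelic differences, and long, pure microsatellites commonly differ between more than half of chromosome pairs. You've also excluded homopolymers, the worst offenders, and requiring whole-unit differences removes most simple base-calling errors.

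Finally, pooling unit lengths could blur class-specific effects. A substantial loss of accuracy would require the main predictors to behave very differently between classes, yet copy number and purity act in the same direction throughout, and unit length is already in your model. I'd expect separate models to add little, which your held-out chromosomes can show.

Long, pure repeats should therefore have markedly higher predicted and observed polymorphism than short, interrupted ones, especially when they contain many copies of a short unit, and that ranking should hold on the test chromosomes. Score, copy number and percentage match overlap, so stepwise selection may let one absorb much of the others' effect. Read the fitted probabilities as the chance of detecting variation at your coverage.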